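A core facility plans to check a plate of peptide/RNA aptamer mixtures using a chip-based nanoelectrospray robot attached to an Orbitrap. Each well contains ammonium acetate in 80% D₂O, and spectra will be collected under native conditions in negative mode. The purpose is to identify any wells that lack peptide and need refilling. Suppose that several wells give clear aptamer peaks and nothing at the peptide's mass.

**1. Should those wells be marked as lacking peptide?**

They should not be marked on this evidence. In negative-mode native nanoelectrospray from unbuffered water through 10–15 µm emitters, D₂O suppresses many peptides while RNA remains visible. An abundant peptide can therefore seem to be missing. How large the effect would be with this chip and buffer isn't established, so the facility needs its own comparison.

**2. How should that comparison be made?**

Prepare a mixture known to contain peptide as two aliquots, one in H₂O and one in 80% D₂O. Run both in negative mode with identical buffer, concentrations, nozzle size and settings, and compare the peptide's signal-to-noise. Partial deuteration costs some signal simply by widening the isotope envelope. For scale, that can take about half from a small protein at 25% D₂O. A drop far beyond what widening explains shows that the solvent is biasing the screen.

**3. Which measurement should decide the refilling?**

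Peptides are best sought in H₂O or in positive mode. Since the wells already contain heavy water, rerun the plate in positive mode and use those spectra to judge whether peptide is present.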